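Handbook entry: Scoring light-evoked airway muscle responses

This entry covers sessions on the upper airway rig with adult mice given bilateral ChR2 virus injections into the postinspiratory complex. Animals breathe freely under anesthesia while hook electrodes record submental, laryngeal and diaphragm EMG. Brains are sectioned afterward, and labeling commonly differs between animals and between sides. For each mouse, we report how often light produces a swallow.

These signals arise when light recruits whichever neurons express the opsin. Adequate recruitment can launch a complete, self-timed swallow. Sparse, uneven recruitment can still activate both muscle groups, but with the larynx peaking first and only while the light is on. Activity on both channels therefore does not identify a swallow.

1. **Give water first.** This establishes the animal's own sequence. If no swallow follows, check for excessive anesthesia.

2. **Deliver 25 pulses each at 40, 80, 120, 160 and 200 ms throughout the respiratory cycle.** A single length cannot reveal pulse tracking. Misses in late expiration mean little, because swallows favor inspiration and early postinspiration.

3. **Calculate lag = laryngeal peak time − submental peak time.** A negative value exposes reversed order.

4. **Note whether bursts persist beyond short pulses, and regress their duration on pulse duration.** Fit each animal and pattern separately, since pooling blends flat and rising slopes.

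5. **Assign one of four classes.** This step matters most, because merging atypical responses with swallows overstates swallowing, and merging them with laryngeal activation conceals them.
   - A swallow shows positive lag, persistence and a near-zero slope.
   - An atypical mixed response shows two clear bursts within the pulse, negative lag and a positive slope.
   - Laryngeal activation tracks the pulse and is predominantly laryngeal. Some submental activity can occur, so flag unclear cases.
   - No response shows no evoked burst.

6. **Verify that water swallows meet the timing rules.** Do not demand equal size, since light-evoked swallows can be roughly a third briefer and half as large submentally.

7. **Count labeled cells on each side without seeing the recordings.** Compare classes with both total and asymmetry, and report atypical mice separately. Set no count threshold, because the evidence is limited and confounds these factors. Unilateral versus bilateral illumination in well-transfected mice can help separate them. The reversal is not established in awake mice or at other sites.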